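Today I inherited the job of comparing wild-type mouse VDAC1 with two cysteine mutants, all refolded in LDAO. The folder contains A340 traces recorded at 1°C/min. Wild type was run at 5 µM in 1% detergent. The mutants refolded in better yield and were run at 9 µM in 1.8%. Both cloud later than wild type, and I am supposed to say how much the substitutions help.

Taking 1% LDAO as 43 mM, I get about 8,600 detergent molecules per protein in every cuvette. That tempts me to subtract the midpoints, but the mutants had nearly twice the absolute detergent. Its protection can outweigh the penalty of extra protein, even with spare micelles everywhere. Wild type might shift just as far under their conditions.

I can't borrow a correction, because the evidence covers too few systems. I'll measure wild type at 5, 9, 15 and 25 µM in 1% LDAO, expecting earlier clouding as protein rises. On its own, that could persuade me that the mutants were handicapped. So I also need 2.5, 5, 9 and 20 µM in 0.5, 1, 1.8 and 4%, respectively, where the trend may reverse.

First I'll check circular dichroism spectra and oligomers, especially in the detergent-poor samples. If 5 µM in 1% folds well and gives a complete transition, I'll run independent refoldings of all three proteins there at 1°C/min. I'll credit the substitutions only with whatever difference survives.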